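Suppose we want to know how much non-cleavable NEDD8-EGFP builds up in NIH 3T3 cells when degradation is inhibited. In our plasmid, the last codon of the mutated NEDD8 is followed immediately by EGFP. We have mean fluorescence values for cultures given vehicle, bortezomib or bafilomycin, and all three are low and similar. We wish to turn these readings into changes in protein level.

Concluding that nothing accumulated would confuse light with protein. Fluorescence is F = A + bP, where A is background, P is protein and b is brightness. Subtracting untreated from treated gives ΔF = bΔP. Direct NEDD8-EGFP fusion makes b small in mammalian cells, hiding even substantial accumulation.

Therefore, insert an eight-residue spacer, which can restore brightness without sacrificing rapid degradation. Verify this in your cells by forcing accumulation (10 µM MLN7243, two to three hours), measuring ΔP by linear-range blotting and calculating b = ΔF/ΔP. Redesign if b falls severalfold below that of a fluorescent, destabilized GFP blotted alongside.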